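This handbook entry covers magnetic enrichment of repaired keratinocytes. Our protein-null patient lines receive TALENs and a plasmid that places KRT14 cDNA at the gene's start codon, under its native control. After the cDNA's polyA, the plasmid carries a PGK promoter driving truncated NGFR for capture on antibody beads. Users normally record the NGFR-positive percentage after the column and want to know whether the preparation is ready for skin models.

1. Stain for keratin 14 against healthy, unedited and donor-only cells. Beads capture PGK-driven NGFR even without keratin, and PGK may suppress the native promoter despite the polyA. Evidence is limited, so test each locus.
2. Divide the background-corrected keratin-positive fraction by the NGFR-positive fraction. Require a ratio near one and normal intensity, because purity alone proves no repair.
3. If protein is missing despite frequent correct integration by junction ddPCR, rebuild as stopless cDNA-P2A-NGFR without PGK, then restain. A shared transcript ties capture to expression, whereas further enrichment cannot restore it.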